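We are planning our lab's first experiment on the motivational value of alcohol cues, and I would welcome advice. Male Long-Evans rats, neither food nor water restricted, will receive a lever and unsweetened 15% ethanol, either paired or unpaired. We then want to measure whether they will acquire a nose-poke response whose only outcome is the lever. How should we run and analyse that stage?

Build it around roughly four daily sessions. Although the first suffers least from extinction, it can fail to reveal reinforcement in this preparation. Preference for the active aperture is seen in just some of the subsequent sessions, and you can't predict which. It requires pairing and is limited to sign-trackers, the rats that interact with the lever during conditioning. Why the first test misses it remains unsettled.

Pick out your sign-trackers when training ends. Swap the fluid port for the lever and install one aperture to its left and one to its right. You may give a short habituation to the apertures the previous day, but keep the full series if you do, because the first test can still miss.

Run both groups with no ethanol. Reward each of the first three active pokes with 2.5 seconds of the lever, then move to a variable-ratio 2 schedule. Leave the other aperture without effect. Allow 30 minutes from the first active poke, and stop after an hour if there is none.

For the analysis, subtract inactive from active pokes for each rat and day, and compare the groups. Settle your comparisons in advance and adjust for making several. Pooling four days won't necessarily give significance, and a mixture of significant and nonsignificant days doesn't demonstrate that preference shifted.

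You will see less poking overall as the days pass. You should also see paired rats activating the earned lever more than controls straight away. Report that as attraction to the cue, and rest the reinforcement claim on the pokes.

Results do differ from one laboratory to another, and with food cues a single session commonly suffices. Establish your own time course by graphing the first cohort's scores for each session and group, adding confidence intervals and separating out the sign-trackers. If the opening session shows no preference, carry on through the fourth before deciding.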